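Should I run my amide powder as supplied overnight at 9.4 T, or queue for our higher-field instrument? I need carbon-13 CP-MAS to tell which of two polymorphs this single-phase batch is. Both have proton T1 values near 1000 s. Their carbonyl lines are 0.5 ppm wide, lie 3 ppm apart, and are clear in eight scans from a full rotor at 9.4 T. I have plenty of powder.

Best answer: People usually worry about resolution at lower field, but your lines are six linewidths apart.

The slow recovery might also give you pause. A long wait between repeats limits averaging, which can put faint signals out of reach. Someone seeking a minor guest conformer could need thousands of scans, and would have reason to shorten T1 by dry milling with about 1.6 mol% anhydrous CuCl2.

You'll face the same wait, but it can't change your identification. You need only the position of a line that appears in eight scans, and at a 1300 s recycle delay those take about three hours. Pack the untreated powder, reference the shifts as usual, run overnight at 9.4 T, and match the carbonyl position to its polymorph.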